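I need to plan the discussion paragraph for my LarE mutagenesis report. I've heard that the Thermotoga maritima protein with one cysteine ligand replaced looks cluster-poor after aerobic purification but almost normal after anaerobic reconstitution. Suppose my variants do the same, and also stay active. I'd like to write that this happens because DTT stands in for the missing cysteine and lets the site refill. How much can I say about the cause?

I should state the effect firmly and offer refilling as its probable explanation. Single LarE variants have about half the wild-type A410/A280 when fresh, yet show near-normal absorbance and about two-thirds of the coupled signal once reconstituted.

My DTT sentence goes too far. The treatment combines anoxic incubation, DTT, excess iron, a sulfur source and desalting, and spectra taken on either side of it cannot single out an ingredient. If my readings fit, I can write, "Reconstitution probably fills sites left poorly occupied after aerobic purification, although nonspecific iron-sulfur material could also account for the absorbance."

My practical choices are the same under either explanation. I need to show both sets of spectra beside identically handled wild type, because the later set alone would conceal the defect. I also need anoxic assays against a blank and wild-type dilutions. With a nonlinear assay, I mustn't turn two-thirds of the signal into two-thirds of the activity.

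If the singles stay active, I'll make the doubles and triple and look for progressive loss. I'll check that the triple folds, reconstitute it as my candidate negative control, and report how much absorbance appears without those cysteines.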